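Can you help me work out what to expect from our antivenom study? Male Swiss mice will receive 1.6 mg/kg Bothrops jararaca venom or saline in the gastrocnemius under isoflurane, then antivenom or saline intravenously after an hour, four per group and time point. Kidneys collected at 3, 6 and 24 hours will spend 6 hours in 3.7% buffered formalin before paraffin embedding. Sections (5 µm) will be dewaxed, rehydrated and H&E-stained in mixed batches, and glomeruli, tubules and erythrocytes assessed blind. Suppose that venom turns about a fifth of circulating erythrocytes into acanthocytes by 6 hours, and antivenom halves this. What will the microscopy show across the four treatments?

Following a red cell from the circulation to the slide, the first question is whether it stays in the kidney. Some blood drains at collection, and the spleen removes deformed cells, but your assumed fifth refers to cells still circulating. Plenty will remain in glomerular and peritubular capillaries and small veins. Stiffer cells may be retained preferentially, which would modestly enrich them.

Next come formalin, alcohols and clearing solvent, which can shrink and crenate erythrocytes into passable imitations of acanthocytes. To erase the comparison, that artefact would have to affect a large, variable share of cells or act differently by treatment. Buffered formalin generally stabilises their shape before the solvents arrive, and all groups receive the same processing, so I would expect a shared background that your saline animals will reveal. Six hours is short for an intact kidney, so bisect it promptly.

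Finally, a 5 µm section is about as thick as a mouse erythrocyte is wide. Some spicules will be cut away or hidden by packed neighbours, making the count approximate and probably low. That should reduce the contrast without reversing it. Score separated cells in open lumina under oil immersion, looking for irregular, unevenly spaced projections.

At 6 hours, I would expect mostly smooth erythrocytes in both the saline and antivenom-only groups, a clear minority of spiky cells with venom alone, and roughly half that excess with venom plus antivenom. The partial rescue will be less obvious than the venom effect, and a fresh blood smear would be better for establishing the actual 20% and 10%. Glomerular congestion and tubular injury may accompany venom and be lessened by antivenom, but their severity, and the red cell counts at 3 and 24 hours, do not follow from your assumption.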